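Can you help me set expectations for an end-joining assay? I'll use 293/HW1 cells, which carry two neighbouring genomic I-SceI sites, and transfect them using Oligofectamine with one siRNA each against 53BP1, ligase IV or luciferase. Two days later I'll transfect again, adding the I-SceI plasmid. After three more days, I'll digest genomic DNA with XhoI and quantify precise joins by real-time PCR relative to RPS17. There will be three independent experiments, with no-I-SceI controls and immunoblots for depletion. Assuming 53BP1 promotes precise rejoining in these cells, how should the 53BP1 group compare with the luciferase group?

Cutting at both I-SceI sites releases the intervening fragment, and precise ligation of the outer ends creates the junction your PCR detects. XhoI digestion suppresses amplification from unrearranged copies, while RPS17 corrects for DNA input. A precise join restores an I-SceI site and can be cut again, but that applies to every group, so the signal remains a useful comparative measure.

With good depletion, the 53BP1 group should therefore give fewer precise joins than the luciferase group, appearing as a later junction Ct relative to RPS17. Expect a partial reduction, because knockdown is incomplete and some joining proceeds without 53BP1. Ligase IV depletion should also lower the signal, probably further, and no-I-SceI controls should remain near background.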